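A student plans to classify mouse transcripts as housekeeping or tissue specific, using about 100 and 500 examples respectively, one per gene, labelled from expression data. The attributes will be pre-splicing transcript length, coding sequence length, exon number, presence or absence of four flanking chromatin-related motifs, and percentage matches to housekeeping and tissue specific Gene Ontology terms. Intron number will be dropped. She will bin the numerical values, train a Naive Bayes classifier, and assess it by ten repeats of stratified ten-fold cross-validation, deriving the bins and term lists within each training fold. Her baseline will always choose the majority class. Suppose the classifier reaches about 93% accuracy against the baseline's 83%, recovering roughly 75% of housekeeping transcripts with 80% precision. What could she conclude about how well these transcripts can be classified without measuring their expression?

The obvious reading is that sequence features and annotation classify these transcripts usefully. The baseline reaches 83% while finding no housekeeping transcripts. Her classifier finds about 75 of the 100 and wrongly includes about 19 of the 500 tissue specific ones, cutting total errors from 100 to roughly 44.

One possible objection is that Naive Bayes treats attributes as independent, whereas transcript length, coding length and exon number are correlated, so gene size is partly counted several times. This can make the predicted probabilities overconfident and cost some accuracy. However, any such cost is already included in her results, which come from held-out transcripts. The correlation cannot leak their labels, and using one transcript per gene and deriving bins and term lists within training folds protects the assessment.

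The obvious reading therefore holds. For similarly annotated genes from these two classes, in similar proportions, she can recover about three quarters of housekeeping transcripts without measuring their expression, and about four in five of her housekeeping calls will be correct.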